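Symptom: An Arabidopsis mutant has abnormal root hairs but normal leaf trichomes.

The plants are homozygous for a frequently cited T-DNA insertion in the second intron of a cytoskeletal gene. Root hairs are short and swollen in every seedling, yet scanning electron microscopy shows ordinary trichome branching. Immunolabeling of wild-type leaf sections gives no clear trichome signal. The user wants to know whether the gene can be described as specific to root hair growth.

Likely cause: The insertion sits in an intron. It can sometimes be spliced out, leaving enough normal protein for trichomes despite severe root hair defects.

Remedy: Make a heritable deletion of the coding region and verify protein loss with a validated antibody. Grow deletion, insertion and wild-type plants of one accession together, and score both cell types. Abnormal trichomes in the deletion would show that the insertion concealed a shared requirement. Because sections can miss localized protein, also image whole developing trichomes carrying a tagged allele. Withhold the claim of specificity until both checks are done.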